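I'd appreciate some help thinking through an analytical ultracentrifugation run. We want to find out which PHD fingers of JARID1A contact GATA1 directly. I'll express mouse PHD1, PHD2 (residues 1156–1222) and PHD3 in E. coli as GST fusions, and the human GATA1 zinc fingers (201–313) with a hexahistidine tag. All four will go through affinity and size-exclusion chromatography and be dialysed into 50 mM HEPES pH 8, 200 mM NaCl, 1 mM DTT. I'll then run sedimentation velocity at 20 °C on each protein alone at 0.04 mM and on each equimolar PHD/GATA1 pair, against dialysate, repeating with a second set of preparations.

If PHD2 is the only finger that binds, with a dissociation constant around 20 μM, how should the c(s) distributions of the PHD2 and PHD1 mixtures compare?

Sedimentation velocity separates species by mass and shape, and rapidly exchanging partners travel as a reaction boundary between the free and fully bound positions. GST dimerises, so each fusion should run at roughly 4 S, against roughly 1.5 S for GATA1. Both mixtures share that dimerisation, and your single-protein runs account for it.

At 40 μM each and a 20 μM dissociation constant, about half the GATA1 will be bound. The PHD2 mixture should therefore show a smaller free GATA1 peak and a larger fast peak, shifted up by a few tenths of a Svedberg and possibly broadened. The PHD1 mixture should simply match the sum of its separate components.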